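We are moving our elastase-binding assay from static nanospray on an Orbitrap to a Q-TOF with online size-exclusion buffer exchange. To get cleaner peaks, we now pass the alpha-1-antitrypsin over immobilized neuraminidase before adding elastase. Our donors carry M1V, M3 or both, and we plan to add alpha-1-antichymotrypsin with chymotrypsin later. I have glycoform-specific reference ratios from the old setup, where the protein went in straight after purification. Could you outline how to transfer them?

The neuraminidase column sits before the binding reaction, so elastase now meets a different inhibitor. Core fucose passes through intact, but its advantage in M1V disappears with the sialic acids. It probably works by positioning the glycan tips near the reactive center loop, although that mechanism is inferred. No instrument correction will stop your old references from overpredicting the fucosylated form's relative binding.

1. Split each preparation, and send only half through the column. Give both halves the same substoichiometric elastase dose at matched inhibitor concentration. Measure both on one instrument, using the Orbitrap if the Q-TOF cannot resolve untreated material.
2. Confirm complete desialylation, ideally at the glycopeptide level. A leftover sialic acid adds 291 Da and can pass for two fucoses at 292 Da.
3. Pair peaks differing only by one fucose, 146 Da. Keep variants apart, because M3 is just 14 Da lighter than M1V and lacks the fucose effect even when sialylated. Use homozygous donors if they overlap.
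4. Calculate R = complex intensity/free inhibitor intensity, then F = R(monofucosylated)/R(non-fucosylated), in at least three independent experiments. Expect F above one for untreated M1V and near one after the column.
5. Assign one reference, measured on the Q-TOF, when F and its uncertainty fall within your tolerance around one. If digested M1V stays high, look for residual sialylation and overlapping adducts.
6. Determine linkage in a spare aliquot with neuraminidase and galactosidase. Antennary fucose protects one galactose, making that isomer 162 Da heavier than the core isomer. If GlcNAc adducts interfere, add N-acetylglucosaminidase to widen the gap to about 365 Da. Absent binding differences after trimming do not exclude effects in intact protein.
7. Locate the fucose by glycoproteomics, expecting mostly core linkage at Asn271 (precursor numbering).

Repeat the comparison for antichymotrypsin, which retains glycan effects after desialylation and needs separate references. Report all these values as intensity ratios, since they are not equilibrium constants.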